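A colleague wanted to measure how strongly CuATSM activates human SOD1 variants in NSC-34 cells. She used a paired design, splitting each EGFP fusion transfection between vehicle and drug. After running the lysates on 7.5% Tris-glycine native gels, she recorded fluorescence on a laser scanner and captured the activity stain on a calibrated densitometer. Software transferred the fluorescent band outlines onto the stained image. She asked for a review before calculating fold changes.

The pairing is sound, but the experiment should be repeated with SOD1-tdTomato. NSC-34 cells make mouse SOD1, which lies too near SOD1-EGFP on these gels for even a good densitometer to measure the fusion accurately. Since the host enzyme does not fluoresce, the software draws convincing outlines that can enclose both activities. Pairing does not cancel this added signal. A constant host contribution would compress the fold change, while any host response to the drug could be credited to the variant.

I recommend the following procedure.

1. Transfect wild-type and variant tdTomato fusions, with untransfected cells and inactive G85R-tdTomato as controls. After six hours, pool each construct's cells and replate them for vehicle or 0.5 µM CuATSM. Treated wild type provides a positive control.
2. At about 48 hours, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors, and spin out the debris.
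3. Use a native 4.5% stacking gel and 7.5% resolving gel, both at pH 8.8. Run at 4°C for 30 minutes at 60 V and then 2.5 hours at 125 V.
4. Record fluorescence before staining that gel with NBT/riboflavin, then register the images.
5. Inspect the fusion positions in both negative controls. If either shows clearing, change the gel percentage or run length. This check matters because the tag preference has only qualitative support from one cell line and gel system.
6. Use serial dilutions to find a load at which both instruments respond linearly.
7. Outline fusion monomers, dimers, and oligomers consistently, excluding mouse SOD1. Some mutants are mostly monomeric.
8. Divide background-corrected clearing by matching fluorescence, normalize to vehicle-treated wild type on that gel, and compare each pair. List dimer fractions separately.

The values describe activity per soluble fusion rather than intrinsic catalysis. Her EGFP constructs remain useful for imaging and denaturing immunoblots.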